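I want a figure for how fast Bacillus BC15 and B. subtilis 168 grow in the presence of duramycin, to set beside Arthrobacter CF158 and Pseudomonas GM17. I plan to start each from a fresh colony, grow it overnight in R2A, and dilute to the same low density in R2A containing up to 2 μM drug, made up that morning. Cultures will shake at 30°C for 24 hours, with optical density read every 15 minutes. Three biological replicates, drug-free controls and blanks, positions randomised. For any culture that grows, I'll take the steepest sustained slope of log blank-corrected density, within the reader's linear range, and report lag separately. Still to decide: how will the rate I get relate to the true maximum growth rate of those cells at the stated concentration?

Late growth would misrepresent the rate in drug if the duramycin had decayed by then. However, it is a compact, heavily cross-linked peptide that resists heat and proteases, so substantial breakdown of a fresh solution within 24 hours at 30°C in near-neutral R2A is unlikely. Fitting the sustained log slope separately from lag keeps a delayed start from lowering the rate, and 15-minute readings comfortably resolve doubling times of roughly an hour. After a long lag, the slope describes the cells that adapted or survived. The measured rate should therefore be a good estimate, within replicate scatter, of the growing cells' maximum rate at the stated concentration in these conditions.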